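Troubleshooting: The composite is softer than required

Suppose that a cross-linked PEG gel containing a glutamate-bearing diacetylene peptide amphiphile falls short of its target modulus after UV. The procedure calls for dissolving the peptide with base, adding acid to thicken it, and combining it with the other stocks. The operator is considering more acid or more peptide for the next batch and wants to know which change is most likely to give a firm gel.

Soft gels can arise when the peptide meets the UV at a pH where it reacts poorly. With at least one amphiphile of this type, polymerization falls off on both sides of pH 7. Its cured PEG composites have roughly half the stiffness at pH 5 and a tenth at pH 9, so added acid and leftover base both matter. Acid might produce an unreactive packing or merely clump the peptide, but the cause is unsettled, and it does not follow that gelation itself is harmful.

1. Measure the pH of the peptide, PEG and linker stocks, and adjust each to 7 before combining them. Do this before trying more peptide. A separate thickening step is optional, since peptide dissolved in salt-free water is workable.

2. Complete all mixing before exposure, while the solution is easy to handle.

3. If the sequence or salt is new, test the reaction alone, as some near-identical peptides hardly polymerize even when neutral. Make up 5 mM solutions at pH 5, 7 and 9, and another at pH 7 with the required salt. Read spectra before and after 15 minutes of identical UV, and integrate the gain between 400 and 700 nm. Should any solution cloud, repeat with all of them diluted by the same factor.

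4. Stay with salt-free pH 7 if it gains most, and try supplying the salt after curing. You may use another condition whose gain is clear and no smaller.

5. Review the linker. For the peptide described above, a cationic linker gives five to ten times the cured stiffness of neutral or anionic ones, despite slightly slower polymerization. Color development therefore cannot rank linkers.

6. Check when the modulus is read. Neutral curing does not stop that peptide's composite from losing about three quarters of its stiffness during a day in PBS.

Remake the batch with neutral stocks, measure it before and after UV, and select the formulation by its modulus in the working matrix.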